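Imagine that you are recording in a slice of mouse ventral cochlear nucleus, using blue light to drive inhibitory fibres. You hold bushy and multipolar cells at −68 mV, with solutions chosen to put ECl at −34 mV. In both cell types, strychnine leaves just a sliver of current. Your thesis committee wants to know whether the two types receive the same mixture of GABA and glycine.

That sliver cannot tell you, because current is conductance times driving force. These two responses may reverse 10–15 mV apart, and as far as 30 mV below your calculation. You may have parked one cell type right beside its GABA reversal. So vary the voltage in every cell, before and during strychnine. Plot the surviving current and the removed current against voltage, then compare their slopes at −60 mV. A slope reveals conductance even where current is zero. Findings vary between laboratories, so let your own plots show whether the reversals separate.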